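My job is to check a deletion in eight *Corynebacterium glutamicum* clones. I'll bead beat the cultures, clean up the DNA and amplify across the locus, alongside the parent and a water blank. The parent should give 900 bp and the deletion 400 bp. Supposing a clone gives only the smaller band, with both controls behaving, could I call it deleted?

Stray template is the usual worry, but a clean blank argues against contaminated reagents.

I am also inferring a length from material that has been handled violently. Rough extraction shortens long molecules, which misleads or defeats any method that needs them whole. Beads can reduce this bacterium's DNA to 2–8 kb. For long reads, I would turn to detergents plus Zymolyase, which can give about 20 kb, perhaps through the protease accompanying its glucanase.

My DNA probably will be sheared, but could that change the call? A break between the primers removes that molecule as a template. It doesn't bring the primer sites 500 bp closer together, and plenty of fragments will span either product. I'll use the beads, run the ordinary PCR, and score a lone 400 bp band as the deletion.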